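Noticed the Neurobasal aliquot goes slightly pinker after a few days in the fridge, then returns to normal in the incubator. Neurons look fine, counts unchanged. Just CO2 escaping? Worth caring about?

Yes, that's CO2 escaping, and it isn't worth worrying about. Neurobasal is buffered mainly by bicarbonate, so as CO2 moves into the headspace or out of the tube, the pH rises and the phenol red turns pinker. The incubator's CO2 brings it back down. With the colour recovering and your neurons and counts unchanged, I'd carry on.

If you want to reduce it, use tubes that the aliquot nearly fills and cap them tightly. Before feeding, give the volume you need about 30 minutes in the incubator with the cap loosened, which corrects temperature and pH together. Keep the rest cold and dark, and use it within a week or two once supplemented.

I'd only replace an aliquot if it stayed purple after a few hours of equilibration, or turned cloudy or yellow.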